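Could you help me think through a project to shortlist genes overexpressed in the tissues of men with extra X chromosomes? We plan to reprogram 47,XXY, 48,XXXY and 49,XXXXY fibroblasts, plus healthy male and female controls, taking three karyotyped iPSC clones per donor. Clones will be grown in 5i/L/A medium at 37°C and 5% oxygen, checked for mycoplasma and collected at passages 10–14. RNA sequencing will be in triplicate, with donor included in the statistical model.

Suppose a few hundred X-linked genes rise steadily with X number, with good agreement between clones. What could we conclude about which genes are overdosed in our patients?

Let's start with what sets the dose in our patients. Their somatic cells keep one X active and largely silence the rest, so direct overexpression comes mainly from pseudoautosomal genes and the roughly 15–25% of X-linked genes that escape inactivation to some degree. An iPSC model of that situation relies on the silencing surviving in culture.

Conventional primed human iPSCs generally retain the fibroblast's inactive X, although it can erode with passage. But we have chosen 5i/L/A, which drives cells into a naive, preimplantation-like state in which inactive X chromosomes reactivate. Once our cultures are established in it, we should expect reactivation across much of the chromosome.

How much would that matter? Take a normally silenced gene. In tissues with one, two, three and four X chromosomes, its output is about 1:1:1:1. After reactivation, it could approach 1:2:3:4. Naive cells can dampen X expression, but that is partial and does not recreate the somatic pattern. We would get a steady rise in hundreds of genes, as large as or larger than the true escape signal. Our clones would agree because they share the medium, and our female controls would reactivate too. Even detecting XIST would not reassure us, since naive cells can express it from active X chromosomes.

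So we could conclude that these genes scale with X number in naive pluripotent cells, but many, probably most, would not be overdosed in patients' tissues. Real escape genes will be mixed in, and this trend alone cannot pick them out. For our shortlist, we should sequence the original fibroblasts and accessible patient tissue, or use iPSCs derived and kept in primed conditions, then differentiated into relevant cell types. In those clones, we should confirm one XIST cloud per extra X and monoallelic expression of normally silenced genes before interpreting dosage.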